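A protein chemist would assume that ubiquitin, attached to cysteine by a fragile bond, falls off during boiling and digestion. Yet with plenty of material and no reducing agent, enough of its remnant stays on for mass spectrometry. Harsh processing can spare the one small feature that a detector needs.

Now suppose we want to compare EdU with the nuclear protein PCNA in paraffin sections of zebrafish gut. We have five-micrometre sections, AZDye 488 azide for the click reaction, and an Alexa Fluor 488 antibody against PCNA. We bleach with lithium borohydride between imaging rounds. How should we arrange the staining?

Two labels share a colour, so we're trusting a treatment to erase one. As our chemist knows, signals can outlast such treatments. Borohydride is our boiling, and clicked dye our remnant, except that here survival hurts us. Leftover EdU would read as PCNA, inflating the double positives.

In mouse paraffin sections, this clicked dye stays bright through two treatments, although Alexa Fluor 488 on antibodies bleaches well. Nobody knows why. In fish, suspect the same, and check by clicking, bleaching and reimaging a spare section.

So image PCNA first. Bleach with 1 mg/mL borohydride for 15 minutes, confirm that the signal has gone, and then click. Earlier borohydride doesn't noticeably impair the reaction. From then on, leave green to EdU.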